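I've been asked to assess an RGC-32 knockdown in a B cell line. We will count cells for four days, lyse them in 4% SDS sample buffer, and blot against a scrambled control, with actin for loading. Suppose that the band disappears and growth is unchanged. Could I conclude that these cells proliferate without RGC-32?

That claim rests on a zero, measured after a step that I'm assuming recovers everything. If the step is inefficient, a small remainder drops out of view while the larger starting amount still shows. My scrambled lane and actin could look convincing although the knockdown cells retain enough RGC-32 to grow on. I would overstate the depletion and perhaps dismiss a protein they need.

In B cells, 4% SDS really can miss low RGC-32 that becomes visible with 300 mM NaCl, for reasons not yet established. So I'll halve both cultures and lyse equal pellets with and without that salt, at 50 µL per million cells, then sonicate, heat and blot them together. If salt reproducibly improves the signal, I'll measure depletion in that buffer. A residual band would mean only that growth tolerates reduced RGC-32, and a lane still blank I would report as undetectable in both buffers.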